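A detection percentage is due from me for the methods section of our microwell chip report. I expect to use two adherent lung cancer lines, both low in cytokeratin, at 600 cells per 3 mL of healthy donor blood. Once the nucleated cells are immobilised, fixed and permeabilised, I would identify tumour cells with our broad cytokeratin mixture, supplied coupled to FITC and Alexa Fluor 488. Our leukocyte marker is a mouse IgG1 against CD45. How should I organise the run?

Broad isoform coverage sounds reassuring, but it does not rescue this experiment. A directly labelled mixture like ours leaves roughly nine out of ten low-cytokeratin lung cancer cells uncounted in spiked blood on a microwell chip. Most of that loss happens at staining, so polishing my loading technique would do little. Trying the mixture on a cytokeratin-rich line would only hide the trouble, because it finds most of those cells.

The important change is to use the same antibodies unlabelled and reveal them with a fluorescent secondary. That also means replacing our CD45 antibody. The secondary recognises mouse IgG1 and would make leukocytes appear cytokeratin-positive, so I need clone 5B1, which is IgG2a.

1. I will spike each line into separate tubes, keep some blood unspiked, and immobilise, fix and permeabilise the cells as planned.
2. I will make both antibody solutions in PBS with 1% BSA and 0.05% Tween 20, adding Fc receptor block at 1:10. Everything stays at room temperature.
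3. I will incubate with unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes, then wash three times.
4. I will incubate for 20 minutes with subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE 5B1 at 1:11 and DAPI at 0.5 µg/mL, then wash three more times.
5. I will set thresholds from the unspiked blood and a control without cytokeratin primaries.
6. I will count nucleated cells that are positive for cytokeratin and negative for CD45, and express each line's count as a percentage of the 600 added.

This stain finds something like half to three-quarters of such cells, so a result short of 100% need not mean I have made a mistake. A brighter conjugate might also help, but that has yet to be shown. I will run both lines with the indirect stain and name it beside the percentages.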